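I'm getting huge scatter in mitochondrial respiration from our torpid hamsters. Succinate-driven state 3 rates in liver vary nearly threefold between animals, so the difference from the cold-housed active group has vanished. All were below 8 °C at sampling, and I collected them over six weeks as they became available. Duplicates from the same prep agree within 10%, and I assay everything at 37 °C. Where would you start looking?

I'd start with variation between preparations. Your duplicates show that the measurement is repeatable, but they share every error in isolation and normalisation. Keep assaying at 37 °C, where torpid suppression is usually clearest.

First plot state 3 against preparation date, time into the bout and delay from first disturbance to chilled liver. Similar scatter in the active group points to technique, while scatter confined to torpid animals points to sampling or unstable suppression.

1. Preparation quality or normalisation may have drifted. Re-run protein on saved aliquots in one batch, allowing for any BSA, and express rates per unit citrate synthase. If the scatter shrinks, purity or protein estimation is responsible. In fresh preps, a rise of more than about 15% with 10 µM cytochrome c suggests outer membrane damage and calls for gentler homogenisation.

2. The animals may have been at different stages. Below 8 °C can include early arousal, when metabolism rises ahead of core temperature and suppression starts to reverse. Check the traces for the high-rate animals. In future, sample at a fixed point, such as 24–48 hours into a bout after at least three completed bouts, and chill the liver within a few minutes of touching the cage.

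3. Succinate dehydrogenase may be inhibited to varying degrees by oxaloacetate. Use 10 mM succinate with about 0.5 µM rotenone and saturating ADP. Rotenone limits new oxaloacetate formation, but bound inhibitor can persist, so compare an aliquot preincubated with succinate for ten minutes at 37 °C. Convergence would implicate enzyme activation, though that treatment may also remove part of the real torpor effect. Standardise both time on ice and time in the chamber before ADP.

For the next series, process a torpid and an active animal together each day, with fresh ADP and a fresh oxygen calibration, and include day as a block in the analysis. If scatter persists, run homogenate alongside the mitochondria to see whether isolation introduces it.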